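A blank is meant to show how much ATP starved Zymomonas bacteria make after an acid pulse without their ATP synthase. A mutant lacking the enzyme's catalytic part seems ideal, but for unknown reasons it also makes ATP poorly by other routes. Subtracting it can inflate the synthase's share.

Similarly, deleting the last residue of a protein's tail is meant to test its grip on the partner protein 14-3-3. The deletion also hinders addition of a phosphate that binding requires, so cell assays exaggerate the lost affinity. In each case, two defects are counted as one.

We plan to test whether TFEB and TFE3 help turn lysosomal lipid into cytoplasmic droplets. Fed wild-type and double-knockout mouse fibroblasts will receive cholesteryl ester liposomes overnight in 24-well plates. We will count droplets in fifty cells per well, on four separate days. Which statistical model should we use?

A model containing only genotype would likewise pool everything that the deletion does.

| Alteration | Intended loss | Additional loss |
|---|---|---|
| Synthase deletion | One ATP source | Other sources |
| Shortened tail | Affinity | Phosphorylation |
| Double knockout | Lipid processing | Possibly lipid entry |

Cells that take in less lipid should make fewer droplets, so processing would get too much blame, however many days we repeated the work.

Fed double knockouts can accumulate less dextran and no detectable extra cholesterol from liposomes, probably owing to slower pinocytosis. The evidence is mixed, so measure uptake in these lines first. Define load as treated minus vehicle cholesterol per milligram of protein in washed cells. Choose concentrations for each line that match at several loads, and remeasure load in sister wells each day.

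Within the overlapping range, fit droplets = genotype + load + genotype × load, with day as a block. One shared curve points to delivery, while separate curves support a role after uptake.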